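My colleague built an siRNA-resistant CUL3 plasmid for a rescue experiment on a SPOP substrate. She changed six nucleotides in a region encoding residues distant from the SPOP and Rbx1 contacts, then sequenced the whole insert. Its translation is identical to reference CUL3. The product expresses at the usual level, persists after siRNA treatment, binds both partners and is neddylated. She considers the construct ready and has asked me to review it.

I agree with her. Normal assembly can be misleading when a cullin carries an amino acid substitution, because even a gentle one may weaken the adaptor's binding to its target. Such a protein would need a substrate-binding assay and a depletion test in cells carrying it.

Her six changes are synonymous, however, so the plasmid makes ordinary CUL3. The practical concerns were expression and siRNA resistance, and she has checked both. She should proceed by depleting endogenous CUL3, adding her plasmid or empty vector, and blotting for substrate alongside a nontargeting siRNA control.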